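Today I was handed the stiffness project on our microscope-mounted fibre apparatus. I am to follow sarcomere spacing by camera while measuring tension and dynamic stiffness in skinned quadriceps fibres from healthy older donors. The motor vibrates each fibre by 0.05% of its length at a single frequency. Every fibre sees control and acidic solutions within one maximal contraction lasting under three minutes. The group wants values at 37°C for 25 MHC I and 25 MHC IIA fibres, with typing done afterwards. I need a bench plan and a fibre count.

My first instinct is to prepare several times as many fast fibres, since they use ATP quickly and are said to fall apart when warm. But that reasoning ignores how the fibre is gripped and moved, which probably governs much of the damage. My fibres stay almost isometric, and the camera adds no strain. With the right preparation, I should lose only about one in twenty of either type. I therefore have no good reason to cool the bath, which might alter the response I am after.

I will take these steps together, since I do not know which precautions could safely be dropped.

1. I will fix both ends with dyed glutaraldehyde, leaving 1–2 mm between them, and seat fresh T-clips on the fixed tissue.
2. I will put 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol in both solutions.
3. I will set sarcomeres at 2.65 µm, give one maximal activation at 15°C, relax and reset them.
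4. I will warm the relaxed fibre to 37°C over 1–2 minutes, zero the transducer and move through low-EGTA pre-activating solution.
5. I will record both tension plateaus in random order, then repeat that order with the 0.05% vibration, staying within three minutes. Stress amplitude divided by strain amplitude gives my stiffness modulus.
6. I will read tension around each recording and reject fibres that drop over 10% or give a poor sinusoidal fit.

Allowing 5–12% exclusions, 25/(1 − exclusion fraction) means 27–29 fibres per type. Because I pick blind, scarcity matters more. If about 35% are MHC I, I need between 25/(0.95 × 0.35) and 25/(0.88 × 0.35), or 76–82 altogether. My gels will refine that share.

These survival expectations are not widely confirmed, so I will plot tension loss by type and solution as I go. If exclusions clearly pass 12%, I will examine my fixation and handling before touching the thermostat. I will not assume the same yield for IIX fibres or longer imaging sessions.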